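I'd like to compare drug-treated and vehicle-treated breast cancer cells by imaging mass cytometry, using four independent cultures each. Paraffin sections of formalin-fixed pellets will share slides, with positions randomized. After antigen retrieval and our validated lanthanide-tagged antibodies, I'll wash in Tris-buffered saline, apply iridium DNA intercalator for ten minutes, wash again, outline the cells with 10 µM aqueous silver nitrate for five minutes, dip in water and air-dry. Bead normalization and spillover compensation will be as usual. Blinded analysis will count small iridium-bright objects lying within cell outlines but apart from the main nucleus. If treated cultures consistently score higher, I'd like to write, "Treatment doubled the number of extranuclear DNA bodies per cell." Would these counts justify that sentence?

For that sentence to hold, the spots must be DNA, they must be separate from the nucleus, and counts per section must track counts per cell. Shared slides, randomization and blinding deal with staining batches and scorer bias, and four cultures give real replication, but none of that tells us what a spot is.

The silver catches my eye first. Chloride left from the saline could precipitate it, although silver chloride would read at masses 107 and 109, far from iridium at 191 and 193. The specks would have to trap intercalator to be counted. I can't exclude that, and even randomly scattered deposits would score higher in cells that the drug had enlarged. Iridium brightness alone doesn't establish DNA.

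Suppose every spot is DNA, though. Is it outside the nucleus? You're looking at a slice a few microns thick, with pixels about a micron wide, through a nucleus perhaps ten microns across. A lobe joined to the nucleus above or below that slice will appear as a separate island. Many drugs make nuclei lobed or folded, so this error could follow treatment faithfully in all four cultures. And because the connection lies outside the section, no reanalysis of that image can recover it.

Then there's "per cell." You're really counting per cell profile. Larger bodies are caught in more slices, while a slice samples less of a larger cell, so the ratio can shift with no change in number.

So these counts would support "more discrete iridium-positive objects per cell profile," but not your sentence. Before writing it, I'd take intact cells from the same cultures, stain them with DAPI and a boundary marker, without silver, and count fully detached bodies in blinded confocal stacks. Write "doubled" only if that whole-cell ratio and its interval support it.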